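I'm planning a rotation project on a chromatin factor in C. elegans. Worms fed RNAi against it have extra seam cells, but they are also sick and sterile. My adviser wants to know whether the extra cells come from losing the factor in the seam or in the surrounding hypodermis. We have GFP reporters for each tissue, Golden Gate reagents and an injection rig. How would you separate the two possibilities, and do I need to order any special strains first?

You can start in your ordinary strains, using a transgenic hairpin for each tissue. Systemic RNAi might seem to guarantee that both tissues will go dark. However, a GFP hairpin under a dpy-7 promoter, apparently dpy-7syn1, can strongly silence the hypodermis with no visible loss of scm::GFP. Expect the seam to stay bright with that design.

1. Choose dpy-7syn1, which has two altered GATA sites, for the hypodermis. Native dpy-7 is weakly active in dividing seam cells and might silence your gene there, although that is untested. For the seam, fuse the first intron of srf-3 to a minimal pes-10 promoter.
2. Lay out each construct as promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
3. Amplify a few hundred exonic base pairs free of BpiI and Esp3I sites. Use a vector with one entry site per enzyme and non-palindromic overhangs, so a single Golden Gate reaction inserts both orientations.
4. Make GFP hairpins first and test each driver against both reporters. Mark carriers with a red co-marker.
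5. Choose each tissue's exposure on non-carrier siblings and leave it fixed. Lengthening it to see faint residual signal can saturate the spared tissue.
6. Record each worm's signal as absent, reduced or unchanged. Expect roughly half of carriers to lose target signal and about another third to dim strongly.
7. Swap in your gene and count seam cells in carriers and non-carriers, checking that the general sickness and sterility are gone.

Evidence for seam sparing is limited and qualitative, so modest knockdown remains possible. Confinement of seam hairpins has only indirect support. Results elsewhere are mixed, with spread seen from neurons and pharynx, so repeat the reporter check for each promoter, array dose and stage. If the neighbor dims, retest in a sid-1 mutant. Recovery indicates transport, while continued silencing suggests a leaky promoter.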